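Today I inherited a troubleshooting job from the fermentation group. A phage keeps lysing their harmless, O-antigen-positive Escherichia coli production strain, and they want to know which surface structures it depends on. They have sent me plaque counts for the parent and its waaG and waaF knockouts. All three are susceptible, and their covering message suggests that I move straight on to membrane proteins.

I cannot dismiss the core yet. Both knockouts lose their O-antigen too, so the phage could be using a freshly uncovered protein while needing a core sugar in the production strain. I want a mutant missing only a side branch, with its O-antigen ladder intact on a gel. Typhimurium's waaB is the model, but I must identify the appropriate gene for our core type. I will compare plating and adsorption across all strains, susceptible ones included. If the smooth branch mutant resists and complementation restores infection, that sugar is required.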